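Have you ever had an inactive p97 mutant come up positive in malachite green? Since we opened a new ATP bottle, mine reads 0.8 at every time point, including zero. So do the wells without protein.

Your new ATP almost certainly contains free phosphate. A reading of 0.8 at time zero and without protein is background, so it isn't evidence that the mutant is active. Just 1% phosphate in 2 mM ATP gives 20 µM, plenty for a strong malachite green signal.

To confirm, read water, buffer alone, buffer with new ATP and buffer with old or borrowed ATP, alongside phosphate standards from 0 to 40 µM. Add a few dilutions of the new stock. If colour tracks the new ATP, make a fresh solution from the powder, since the stock may have hydrolysed or been made up in phosphate buffer. If that is also high, request a replacement lot or buy a high-purity grade. If buffer alone is high, remake it in fresh plasticware, as detergent residue on glass can carry phosphate.

Neutralise ATP stocks to about pH 7 and freeze single-use aliquots. ATP also hydrolyses in the acidic reagent, so if blanks climb during development, add citrate or your kit's stabiliser and read at a fixed time. Using 0.5 to 1 mM ATP helps too. If you need data before clean ATP arrives, an NADH-coupled assay tolerates phosphate.

Rerun the mutant beside wild-type p97 once the blank is below roughly 0.2. I wouldn't just subtract 0.8, because that may be near the top of the linear range and could hide residual activity.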